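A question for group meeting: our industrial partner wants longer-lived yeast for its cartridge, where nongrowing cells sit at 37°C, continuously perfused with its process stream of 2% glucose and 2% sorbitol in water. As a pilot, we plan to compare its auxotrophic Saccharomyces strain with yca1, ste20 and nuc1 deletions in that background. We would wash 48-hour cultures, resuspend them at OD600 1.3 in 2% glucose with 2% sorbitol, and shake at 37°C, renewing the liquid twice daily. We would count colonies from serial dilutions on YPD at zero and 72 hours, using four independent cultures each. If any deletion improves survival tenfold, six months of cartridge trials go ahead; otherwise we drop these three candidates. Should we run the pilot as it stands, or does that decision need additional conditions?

Yeast taken from a 48-hour culture and placed in glucose without other nutrients receive a strong signal to grow but lack the means to do so. They mobilize reserves, lower their stress defenses and can die far faster than they would in water, especially at 37°C. That would be a serious confound in a study of ordinary chronological aging. Here, however, cells in the cartridge meet the same sugar at the same temperature, so this death is part of what the partner needs to prevent. A water or spent-medium arm would help explain the mechanism without changing the decision.

The auxotrophy is similar. Starvation for a required nutrient can shorten survival, but this is the partner's strain and its stream supplies no supplements. Sorbitol at 2% offers little osmotic support, and whatever effect it has is also shared with the process.

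A flask does differ from a perfused cartridge in allowing glucose to fall and products to accumulate. Assuming roughly 0.5 g of dry cells per liter and a generous sustained uptake for starved cells of 1 g of glucose per gram per hour, twelve hours would consume 6 of the 20 g per liter available. The cells should therefore remain in excess glucose, while twice-daily renewal limits ethanol, acid and nutrients released by dead neighbors. Remaining differences in packing and flow are what the cartridge trials would test.

The readout also suits the question. Colony counts avoid the ambiguities of cell death stains, and each strain's zero-hour count corrects for differences in starting viability. Serial dilutions cover several orders of magnitude of killing, and four independent cultures should resolve a tenfold effect. A single endpoint could miss a brief delay in death, but a benefit that has vanished by three days is weak grounds for six months of work. The deletions may well fail to protect, since death here need not depend on these genes, and that would be a relevant reason to drop them.

The pilot should run as it stands. Confidence is high that it supports the stated decision without additional conditions.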